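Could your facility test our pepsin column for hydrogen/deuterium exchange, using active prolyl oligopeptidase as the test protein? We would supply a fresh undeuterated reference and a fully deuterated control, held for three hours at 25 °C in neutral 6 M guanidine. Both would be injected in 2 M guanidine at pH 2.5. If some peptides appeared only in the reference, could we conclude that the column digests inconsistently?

Guanidine's effect on pepsin wouldn't explain that, since both injections contain the same concentration. However, only one sample waits, and anything reactive can keep changing until analysis. Respiratory syncytial virus, for instance, loses the original shape of its fusion protein just sitting in a refrigerator. Your waiting sample is a protease, so you could reject a good column for cuts made before injection.

Limited evidence shows that this enzyme can cleave itself even in 6 M guanidine, despite preferring short substrates, losing peptides containing proline and alanine. Please send two controls. Before denaturing one, try a 13-fold excess of tight-binding inhibitor for 30 minutes, and confirm inhibition. Give the other solvent alone, because a covalent inhibitor can hide the catalytic peptide. Losses rescued by inhibitor would point to self-cleavage.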